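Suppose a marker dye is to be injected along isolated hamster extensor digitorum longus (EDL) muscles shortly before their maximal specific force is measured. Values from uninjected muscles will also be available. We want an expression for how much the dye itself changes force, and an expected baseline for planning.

Let uninjected force be U. Needling multiplies it by p, fluid by f and dye by d. Dye muscles give Upfd, so dividing by U confounds all three factors. Dividing by identically injected vehicle, Upf, isolates d.

In isolated rat EDL, two lengthwise 30G passes make p about 0.7, but the hamster value is not established. To estimate pf, inject vehicle into four or five muscles and divide their force by that of their time-matched, uninjected partners. If they match, use ordinary vehicle controls. If the ratio is lower, plan around U times that ratio.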